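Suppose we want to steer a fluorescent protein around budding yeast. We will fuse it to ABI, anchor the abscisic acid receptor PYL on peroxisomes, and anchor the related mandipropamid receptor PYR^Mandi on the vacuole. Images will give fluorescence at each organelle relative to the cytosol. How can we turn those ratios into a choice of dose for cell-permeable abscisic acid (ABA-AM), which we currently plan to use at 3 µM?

Each ratio is a baseline plus whatever recruitment the ligand induces. Subtracting the vehicle ratio therefore isolates recruitment, and dividing by the response to the intended ligand sets a scale:

Leak = (wrong ligand − vehicle) / (intended ligand − vehicle).

Testing only matched pairs never supplies the first term, and so silently assumes a leak of zero. In mammalian cells that assumption fails, because micromolar ABA-AM weakly activates PYR^Mandi. In yeast this is a risk to measure.

The term must belong to one receptor, so make two strains, each with fluorescent ABI and a single anchored receptor. Give both strains vehicle, ABA-AM and mandipropamid in separate cultures, using your working doses and exposure time. Calculate the leak in each direction.

If ABA-AM recruits ABI to the vacuole, first try less of it. The 200 nM that is workable in COS-7 cells is only a starting point, so measure peroxisomal recruitment again too. Choose a dose that gives enough intended signal with a tolerable leak, and confirm it in yeast carrying both receptors.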